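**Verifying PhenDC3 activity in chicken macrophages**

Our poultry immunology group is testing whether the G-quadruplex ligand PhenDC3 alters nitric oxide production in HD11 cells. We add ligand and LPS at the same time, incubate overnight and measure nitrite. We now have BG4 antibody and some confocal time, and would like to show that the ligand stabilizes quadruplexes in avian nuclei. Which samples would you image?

**Best answer**

Most people would image the nitrite assay's own conditions, LPS with and without ligand. However, a negative answer from that pair would be uninterpretable. With pyridostatin in mouse macrophages, LPS given first or concurrently can wipe out the extra BG4 staining, and concurrent treatment nevertheless dampens cytokines. That may or may not extend to PhenDC3 or birds, so pilot four conditions:

- A receives vehicle only.
- B receives PhenDC3 only.
- C receives vehicle and LPS.
- D receives PhenDC3 and LPS.

Your stabilization test is B/A, using average BG4 intensity per nucleus. Match the nitrite assay's concentration and duration, and confirm that the cells in D survive. B/A should exceed one across three independent cultures.

D/C answers the separate question of whether an increase remains visible during activation. If B/A rises and D/C does not, you still have evidence that the ligand stabilizes quadruplexes in resting HD11 cells. Neither ratio shows that quadruplexes control nitric oxide output.

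Because you incubate overnight, also check for DNA damage, for example with a γH2A.X stain.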